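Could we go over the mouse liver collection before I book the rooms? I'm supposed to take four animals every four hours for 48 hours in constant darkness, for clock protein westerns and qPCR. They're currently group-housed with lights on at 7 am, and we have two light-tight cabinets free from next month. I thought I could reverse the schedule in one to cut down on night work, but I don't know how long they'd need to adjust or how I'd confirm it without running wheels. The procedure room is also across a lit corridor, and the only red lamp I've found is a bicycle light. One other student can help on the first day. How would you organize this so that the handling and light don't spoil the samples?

Your reversed cabinet plan works. Keep one on 7 am lights on and the other on 7 pm, and allow three weeks, keeping existing cage groups. Confirm adjustment with inexpensive infrared motion sensors, looking for activity starting consistently at lights off, and put a light logger in each cabinet.

Twelve time points need 48 mice. Leave the lights off after each cabinet's final dusk and begin at least 24 hours later. Collecting from both at 9 am, 1 pm and 5 pm covers all six circadian phases daily, so two days gives two replicate cycles. If you need one continuous 48-hour series, some nights are unavoidable. Add four mice at 9 pm from the normal cabinet to check against the reversed 9 am group.

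House by time point from the outset so each cage is disturbed once. Ideally, euthanize beside the cabinets with the room dark, by cervical dislocation if approved. Otherwise, cross the corridor with a ventilated light-tight box into a darkened procedure room. Replace the bicycle lamp with infrared goggles or a dim safelight above 650 nm, since bright red light affects mice.

After death, dissect in the light, away from live animals. Freeze separate RNA and protein pieces from the same lobe within five minutes. Rehearse and prelabel with your helper, so day two is manageable alone.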